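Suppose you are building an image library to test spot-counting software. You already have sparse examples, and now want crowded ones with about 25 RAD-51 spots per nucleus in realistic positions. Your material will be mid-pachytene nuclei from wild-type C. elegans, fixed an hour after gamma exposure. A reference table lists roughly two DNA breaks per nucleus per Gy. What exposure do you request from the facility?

Ask for about 30 Gy, using the rule that dose is roughly (target spots − 5)/0.7. That rule reflects visible foci, about 12 at 10 Gy and 25 at 30 Gy. Each gray adds only a third as many spots as the break table suggests, so following the table would leave your images too sparse. Resist going much higher, because from 60 Gy the spots also sit differently along chromosomes. Experience varies among laboratories, so first count a series from 0 to 45 Gy by hand and adjust your request accordingly.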